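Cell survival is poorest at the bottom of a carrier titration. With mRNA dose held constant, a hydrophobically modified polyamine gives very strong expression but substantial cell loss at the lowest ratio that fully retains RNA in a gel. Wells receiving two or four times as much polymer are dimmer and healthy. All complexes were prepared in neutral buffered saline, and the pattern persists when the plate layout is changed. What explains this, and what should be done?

The likeliest explanation is aggregation. Keeping particles dispersed can take more polymer than binding the RNA does. The hydrophobic groups encourage clumping and saline screens repulsion, even between strongly positive complexes. Large particles probably settle onto the cells, delivering a heavy dose that raises both expression and membrane damage. Extra polymer gives smaller, more stable particles that deliver less. Gel retention shows binding but says nothing about size.

Alternatively, the low-ratio complexes may release RNA more readily, causing expression stress or innate sensing. Free polymer toxicity fits poorly, since adding more improves survival.

Measure size by DLS at each ratio, after your usual complexation time and after 30 minutes in medium, and look for specks in the wells. Alongside, remake the lowest ratio at about pH 5.4 to protonate more amines, keeping salt and doses fixed, with buffer-only and polymer-only controls. Also try the same ratios in 10 to 20 mM HEPES with 5% glucose, mixing rapidly and using them within 15 minutes. If the particles shrink and survival recovers, aggregation is the probable cause, though pH can change more than size. If sizes are already similar, compare a noncoding RNA and a modified, dsRNA-depleted mRNA to separate protein burden from sensing.

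For routine use, start with your healthy ratios and confirm their size, since even twice the minimum can aggregate. Acidic mixing is a second choice because it can reduce delivery. If the higher ratios are too dim, keep the bright formulation, cut the dose to a half or a quarter and change the medium after 4 hours. Choose by the number of live expressing cells per well, or your functional endpoint, which may suffer much less than brightness does.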